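To isolate the retina's other light responses, physiologists apply drugs intended to silence signals from rods and cones. The standard mixture can leave the darkness pathway partly active, probably because one receptor type escapes full blockade. The surviving response is easily misattributed to the pigment melanopsin.

More generally, removing the main route to an effect may leave a minor route that is large enough to matter.

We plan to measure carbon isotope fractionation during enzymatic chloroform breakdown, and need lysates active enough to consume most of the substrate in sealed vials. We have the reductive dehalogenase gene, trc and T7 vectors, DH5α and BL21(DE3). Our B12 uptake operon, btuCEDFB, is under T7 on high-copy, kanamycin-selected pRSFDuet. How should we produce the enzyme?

One component appears to have a single on switch, but residual output from many copies could be enough to do its job.

| Retina | Expression culture |
|---|---|
| Receptors are blocked. | T7 polymerase is absent in DH5α. |
| Some probably still respond. | Background transcription may continue. |
| A signal survives. | Extra B12 may enter. |

Assuming silence would make us either discard a useful plasmid or confine ourselves to BL21(DE3), losing activity both ways. Unlike the physiologist, who adds another blocker, we want to keep the remainder.

Use trc in DH5α with the helper. The host's advantage is an empirical finding from one enzyme, and holds even with native uptake. The helper can roughly double cobalt loading and activity, although its mechanism is unconfirmed. Add 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, chill, purge with nitrogen, add iron and cysteine, and induce overnight at 15 °C with 1 mM IPTG. Keep later steps anoxic, and check the gain against an empty vector.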